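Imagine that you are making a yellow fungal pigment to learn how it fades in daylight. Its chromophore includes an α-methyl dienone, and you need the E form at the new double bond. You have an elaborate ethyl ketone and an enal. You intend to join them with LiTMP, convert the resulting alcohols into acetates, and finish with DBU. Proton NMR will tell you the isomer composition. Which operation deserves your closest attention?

Most of you will choose the DBU step, reasoning that an E1cB elimination forgets its starting stereochemistry and selects the stable alkene. Yet the operation to watch is enolate formation. Its temperature may alter which aldol diastereomers you make, and those may eliminate differently. We have no proof of that mechanism, but letting such an enolate rise above −30 °C can cost you about a quarter of your product as Z. That estimate is borrowed from saturated aldehydes, so hold it loosely for our enal.

Put a thermometer in the liquid. Give the ketone two equivalents of LiTMP in THF for half an hour at −78 °C, followed by twenty minutes at just −50 °C. Go back to −78 °C before adding the enal. Now you may pool the adducts, acetylate and eliminate. If you overshoot, do not expect chilling or more DBU to rescue you.

How would you check? Take small warm and cold portions all the way to dienone and integrate their crude β-vinyl signals, looking for E downfield near δ 7.0.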